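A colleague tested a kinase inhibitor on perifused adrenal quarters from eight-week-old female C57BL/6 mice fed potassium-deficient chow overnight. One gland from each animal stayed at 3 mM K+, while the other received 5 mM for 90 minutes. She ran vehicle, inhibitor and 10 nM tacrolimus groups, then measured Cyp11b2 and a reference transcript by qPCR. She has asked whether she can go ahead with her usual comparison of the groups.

First confirm that potassium induced the transcript in the vehicle group, since inhibition can only be measured against a response. For each mouse, subtract the control gland's reference-normalized Ct from the stimulated gland's to obtain ΔΔCt. Vehicle values should average near −1, which is a doubling by the formula 2^(−ΔΔCt).

This assay can run into trouble when the donors are male. Their fragments are expected to show no detectable induction under these conditions, although the evidence for that is thin, and pooling them with female tissue could roughly halve the apparent effect. Her mice were all female, so that concern does not arise. Her overnight diet also matches the working protocol, though its necessity is untested.

She should therefore proceed as planned and compare ΔΔCt between inhibitor and vehicle, counting each mouse once. A shift toward zero means that the inhibitor blunted induction, and the tacrolimus group should show what a complete block looks like. Nothing in her design needs changing.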